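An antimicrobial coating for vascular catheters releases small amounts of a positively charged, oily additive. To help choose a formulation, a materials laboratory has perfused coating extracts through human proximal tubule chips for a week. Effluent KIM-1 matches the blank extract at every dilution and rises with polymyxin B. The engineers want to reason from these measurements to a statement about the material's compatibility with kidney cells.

An effluent KIM-1 value records protein that cells have made and then released by regulated cleavage. At steady flow, its concentration is roughly the number of shedding cells times the release rate per cell, divided by the flow rate. Nothing in that relation requires death to increase the signal. Indeed, it can remain unchanged at a concentration ten times higher than one that kills cells. Polymyxin B shows only that its own kind of damage increases release. Evidence for such misses is sparse and their frequency is unknown, so the extract must be tested directly.

The first and most important step is thus to count deaths at every dilution and in both controls. Perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, then incubate for 10 minutes at 37 °C. From at least three random regions per tubule, compute percent viability as 100 × (nuclei − dead cells) / nuclei. Chips are the replicates, and their variability sets group size. Short plate assays change both duration and format, so they cannot substitute.

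Second, survival is informative only if the additive arrived. Lipophilic cations stick to plastic and accumulate in cells, so quantify parent and metabolites by LC–MS/MS in inlet medium, effluent and lysates. Metabolites demonstrate uptake, while a cell-free chip estimates device losses.

Third, surviving cells may be impaired. Sequence RNA from parallel chips and test altered pathways functionally, for example with adhesion assays. Monolayer confirmation is indirect, and a proposed cause of death should track toxicity across related additives.

Finally, combine the results. KIM-1 alone leaves injury undetermined, and excess death establishes injury that it missed. Negative direct measures with verified exposure support "no detectable injury," ideally across donors. Damage in chips would not itself establish harm to patients.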